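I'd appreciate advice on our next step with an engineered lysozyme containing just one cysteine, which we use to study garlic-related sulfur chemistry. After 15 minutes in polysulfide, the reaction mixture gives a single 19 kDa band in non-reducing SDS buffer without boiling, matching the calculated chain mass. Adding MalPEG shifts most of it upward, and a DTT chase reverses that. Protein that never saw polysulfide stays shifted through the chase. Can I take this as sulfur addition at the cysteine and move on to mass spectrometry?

A PEG shift shows the protein as it is after labeling, which is not always how it was beforehand. The difference matters when polysulfide couples two chains, because MalPEG treatment can undo the coupling and deliver a monomer whose tag comes off with DTT. Your mixture already runs as a single 19 kDa species before the tag is added, so this concern does not apply. Yes, go ahead.

Your untreated comparison shows that PEG on the normal thiol withstands the chase, and there is no second cysteine to close an internal bridge. The straightforward assignment is a monomer bearing a persulfide or a longer run of sulfurs.

For the spectrometer, prepare protein under the same conditions, alkylate half with iodoacetamide, and acquire intact spectra of both halves. Relative to reduced protein, a free persulfide adds 32 Da and its alkylated form adds 89 Da. A gain of only 57 Da indicates an alkylated ordinary thiol, while further 32 Da increments indicate longer chains. Your present gel needs no additional crosslinking experiment.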